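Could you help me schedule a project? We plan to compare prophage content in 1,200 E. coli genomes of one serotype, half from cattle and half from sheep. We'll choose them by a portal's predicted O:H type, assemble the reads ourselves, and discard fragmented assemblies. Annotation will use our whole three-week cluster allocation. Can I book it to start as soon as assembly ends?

Your timetable treats membership of the study as settled by a computation done elsewhere. A stored prediction records one run of a program, and your own run may disagree. If the disagreements mostly point one way, a whole group of relatives can enter under the wrong name.

In Salmonella, stored and local calls from the same program can differ for about one genome in twenty, mostly toward one serovar with a different flagellin. The cause is unknown and the evidence is narrow, so for E. coli this is only a suspicion. But if a relative with another H type were commoner in your sheep samples, you would read its prophages as a host effect, with no allocation left to redo the work.

So leave a gap before annotation, because the portal's call can't be assumed to equal your own. Run its typing program locally on every assembly, along with a second typer, and keep the calls in separate columns. Group conflicts by alternative serotype, setting probable mixtures aside. For an H conflict, build a fliC tree with undisputed isolates and confirmed references of both types. Then cluster the core genome MLST allele profiles and, separately, gene content. Don't save time by taking the serotype of the nearest core-genome reference, since close relatives can differ in antigens.

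Exclude a group when local calls, the tree and the clustering all contradict the portal. Flag doubtful groups for analysis both ways, and start your three weeks once that list is fixed.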